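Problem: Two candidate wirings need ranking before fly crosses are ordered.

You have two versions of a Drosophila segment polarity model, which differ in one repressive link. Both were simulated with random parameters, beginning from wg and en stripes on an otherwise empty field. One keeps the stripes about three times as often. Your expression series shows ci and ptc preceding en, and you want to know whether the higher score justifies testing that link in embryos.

Recompute the scores before choosing. An empty field omits regulators that the embryo has already made. While the repressor CN builds up from nothing, WG can turn on en in the wrong cells, and feedback locks in the error. This can cut a score severalfold, and it need not penalize both wirings equally.

1. For every parameter set in each wiring, take the single-cell equations for ci, CI, CN, ptc and PTC, with EN and HH fixed at zero.
2. Find where all five derivatives vanish. Use a root finder from several guesses to check uniqueness, since integration may oscillate.
3. Give these levels to every cell outside the en stripe, including wg cells. Leave them at zero in en cells.
4. Seed the stripes as before, leave hh at zero, and rerun the same sets.

Rank the wirings on the new scores, and show the old ones alongside. The size of the effect is known from only one model, so your paired runs are the check. If the gap closes, the original ranking gives little reason to order the crosses.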